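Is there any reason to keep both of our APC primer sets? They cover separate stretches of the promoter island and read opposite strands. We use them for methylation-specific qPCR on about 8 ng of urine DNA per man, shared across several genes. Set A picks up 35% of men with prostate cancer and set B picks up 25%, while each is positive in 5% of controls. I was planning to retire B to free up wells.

Hold on to B for now, because it could add around 11 percentage points of sensitivity.

Ranking the sets and keeping the winner works if the weaker one finds only men already detected. With so little fragmented DNA, each region and strand supplies its own handful of tumor templates, so B will often succeed where A had nothing to amplify.

If they were independent, B would catch a quarter of the 65% that A misses, adding about 16 points. Multiply that gain by 0.7 to allow for their common dependence on tumor shedding, and combined sensitivity comes to roughly 46%. False positives grow by the same rule: 5% + 0.7 × 5% × 0.95 is about 8%.

The multiplier is only a rough starting value and varies widely between pairs, so cross-tabulate both sets on real patient urine before deciding. If the added cancers are worth the lost specificity, call APC positive when either amplifies, score it once using the stronger signal, and revisit your panel cutoff.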